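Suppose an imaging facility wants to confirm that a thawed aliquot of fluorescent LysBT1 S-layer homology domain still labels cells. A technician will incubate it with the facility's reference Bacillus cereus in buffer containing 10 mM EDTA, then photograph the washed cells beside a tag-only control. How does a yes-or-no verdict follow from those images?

Cell brightness is background plus the fluorescence of retained probe. Subtracting the tag-only brightness at equal exposure therefore reveals attachment in the buffer used.

That verdict misses binding whenever the buffer abolishes labeling, as 10 mM EDTA does for this probe on E. coli BL21(DE3) and Geobacillus stearothermophilus. It follows that uncharacterized strains need an untreated portion too.

Here the organism is B. cereus, which labels with or without EDTA, so a second portion would give the same verdict. Use the treated cells alone, and accept the aliquot if they clearly outshine the control.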